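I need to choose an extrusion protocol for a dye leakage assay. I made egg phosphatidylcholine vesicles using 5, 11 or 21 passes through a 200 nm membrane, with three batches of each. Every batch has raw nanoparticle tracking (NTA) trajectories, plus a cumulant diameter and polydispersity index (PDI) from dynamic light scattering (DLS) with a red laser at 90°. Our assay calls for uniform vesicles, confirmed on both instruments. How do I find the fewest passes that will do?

A hasty analysis could approve too few passes. It is tempting to put NTA on the DLS scale using the thin-shell intensity weight d⁴[sin(qd/2)/(qd/2)]², where d is diameter and q is the scattering vector. However, the resulting relative variance typically falls about 40% below the PDI, and the means agree little better. A batch with a PDI near 0.2 can then slip under the customary 0.1 cutoff. The likely cause is that the weight peaks near 225 nm and vanishes near 350 nm, muting both tails.

Base your choice on the number-weighted distributions.

1. Fit each batch's trajectories by iterative maximum likelihood. Begin with equal bin weights, and stop once chi-squared between the measured and predicted histograms of mean squared displacement changes by less than 1%. Sizing tracks individually usually exaggerates the spread. A forced lognormal usually understates it, so accept one only if its likelihood is comparable.
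2. Turn the fitted counts into fractions, pᵢ = Nᵢ/ΣNᵢ.
3. Compute m = Σpᵢdᵢ. Expect it to match the cumulant diameter or lie up to 20% lower, with a gap of 25–40% possible when PDI approaches 0.3.
4. Compute RV = Σpᵢ(dᵢ − m)²/m². It may fall on either side of PDI, usually within 0.05 and occasionally 0.08 away.
5. If the gaps are larger, run monodisperse beads on both instruments and look for aggregates before ranking protocols.
6. Tabulate all replicates with their weightings labelled. Choose the fewest passes for which RV and PDI are both consistently below 0.1. Treat a split verdict as unconfirmed, and revise the preparation if nothing qualifies.

The expected gaps come from limited experience, and agreement does not prove that either width is the true one. Confirm your choice on a fresh batch before starting the leakage work.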